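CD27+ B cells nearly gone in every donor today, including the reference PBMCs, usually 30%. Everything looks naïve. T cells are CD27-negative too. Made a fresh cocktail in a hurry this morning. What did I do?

You most likely left out the CD27 antibody. Most T cells should be positive, so losing it there and in the reference points to staining or detection.

1. Add CD27 from the stock vial to leftover stained, unfixed reference cells for 20 minutes, wash and rerun. If the signal returns, rescue the other samples likewise, first checking that you didn't add another antibody in that colour.
2. If it stays blank, test that vial on compensation beads. Bright beads suggest a wrong antibody or compensation error, so check the label and uncompensated data.
3. If the beads are blank too, check the channel, laser and voltage, then try a new vial.

Without spare cells, treat today's CD27 data as missing. Next time, move each vial to a second rack as you add it.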